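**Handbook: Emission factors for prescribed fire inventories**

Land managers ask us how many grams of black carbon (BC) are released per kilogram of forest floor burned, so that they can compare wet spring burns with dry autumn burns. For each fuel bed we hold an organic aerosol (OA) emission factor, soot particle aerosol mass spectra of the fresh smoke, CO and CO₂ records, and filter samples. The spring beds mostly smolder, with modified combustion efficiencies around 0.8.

The BC emission factor inherits any error in BC/OA, and step 2 has by far the greatest effect on that ratio.

1. Fit carbon clusters through C₂₅⁺ at high resolution. Separate C₅⁺ from C₂H₄O₂⁺, because they share m/z 60.

2. **Count only C₁⁺ through C₄⁺ as BC in both seasons.** In smoldering smoke, the larger clusters can be nine tenths of the total, probably from organics charred by the laser. Including them could inflate spring emissions tenfold and even reverse the seasonal ranking. Stopping at C₅⁺ keeps the worst offender, and laser-off subtraction cannot remove ions that the laser creates.

3. Constrain C₁⁺ from C₃⁺ with the calibrant's ratio, since organics also contribute at m/z 12.

4. Compute BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE) from nitrate-equivalent signals. CE is collection efficiency, and RIE is relative ionization efficiency, which must rest on these same four ions.

5. Divide by OA from the same laser-on periods. Laser-off OA tends to be lower and would raise the ratio.

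6. Plot Σ(C₅–C₂₅)/Σ(C₁–C₂₅) against combustion efficiency to identify affected beds. Values nearing 0.9 with strong C₅⁺ suggest the artifact.

7. Measure thermal-optical elemental and organic carbon (EC and OC) for both seasons, correcting OC for adsorbed vapor with a quartz filter behind Teflon. Compare four-ion and all-cluster BC/OA with EC/(1.8 × OC), replacing 1.8 with measured OA/OC if available. Both should roughly match for flaming beds, but only the four-ion ratio for smoldering beds. A single-particle soot photometer is less independent because it can also char organics.

8. Multiply the checked BC/OA by the OA emission factor to obtain the BC emission factor.

Tell the managers that support for the cutoff is limited and concerns the ratio, not absolute BC mass. Do not extend it unchecked to fullerene-rich material, whose large clusters are real.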